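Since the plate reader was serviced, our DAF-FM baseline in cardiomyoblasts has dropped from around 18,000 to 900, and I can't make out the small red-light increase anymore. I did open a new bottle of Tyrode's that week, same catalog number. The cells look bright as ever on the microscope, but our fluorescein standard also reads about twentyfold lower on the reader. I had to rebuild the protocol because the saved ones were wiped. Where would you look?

Look at the gain in your rebuilt protocol first. The fluorescein and the cells both fell twentyfold while the microscope looks normal, which points to the reader and effectively clears the Tyrode's, assuming the standard isn't diluted in it. A modest change in detector gain can easily produce that drop.

Next, check bottom versus top reading, focal height and plate definition, since poor focus loses real signal. Then confirm the optics, roughly 485 nm excitation and 520 to 530 nm emission, along with bandwidths, dichroic and flash count. An old exported results file is your best shortcut, because the settings are often recorded in its header.

Test with one plate containing buffer blanks and a fluorescein dilution series, changing one setting at a time. If raising the gain restores both the counts and the separation from blank relative to noise, you're done. If the noise rises just as much and sensitivity remains poor, you're losing light through focus or optics. Should the old settings still read low, try the plate on another reader and ask the engineer to check filter positions, lamp alignment and the bottom-read fiber. A recalibration can also change what a given gain number means.

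Once it's fixed, set a manual gain that puts NO donor wells at about 70% of full scale, rerun light against sham, and save a copy of the protocol off the instrument.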